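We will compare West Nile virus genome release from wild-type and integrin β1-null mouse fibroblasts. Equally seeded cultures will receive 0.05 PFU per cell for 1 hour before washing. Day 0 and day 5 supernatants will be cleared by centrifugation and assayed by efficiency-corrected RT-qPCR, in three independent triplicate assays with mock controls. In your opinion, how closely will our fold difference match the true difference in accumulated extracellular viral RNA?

My first question is whether leftover inoculum could rival the new RNA. Assuming roughly 100,000 cells per well, the input is 5,000 PFU, or perhaps 500,000 to 5 million genomes. If washing leaves about 1%, that is 5,000 to 50,000 copies. Productive infection should yield very roughly 100 million to 10 billion copies by day 5. Carryover would matter only if one line barely supported replication, and the day 0 samples would reveal that.

Next I wonder about non-infectious particles, since genomes can outnumber PFU by a hundredfold or more, and that ratio could differ between lines. But the quantity being sought is extracellular viral RNA, so those genomes belong in the total, as does RNA released from dying cells. This would become a problem only if the result were described as infectious yield.

Then I consider what runs out. With a cycle of roughly 12 to 24 hours, five days allows several rounds of spread, so both cultures could exhaust their susceptible cells. An early tenfold gap might shrink considerably, and different growth rates could also change the number of producing cells. Those effects would alter the true day 5 difference, however, and the assay would report it faithfully. Saturation of the assay itself is avoidable by keeping samples within the standard curve, and extraction losses should largely cancel between samples in the same medium.

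I expect the measured fold difference to match the true one closely, roughly within 1.5-fold to twofold, given ordinary extraction and PCR variation of about half a cycle to one cycle. A severalfold difference should be dependable, while one of 20 to 30% may not be resolved. I would run it as planned and report the result as the difference in extracellular viral RNA present at day 5.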